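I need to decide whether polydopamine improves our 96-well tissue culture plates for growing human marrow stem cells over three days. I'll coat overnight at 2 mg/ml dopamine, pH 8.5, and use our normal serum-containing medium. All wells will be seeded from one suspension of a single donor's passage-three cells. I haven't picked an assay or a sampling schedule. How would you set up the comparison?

Donor variation won't confound it, since every well draws on the same suspension.

The difficulty is that "improves" covers two things, settling and multiplying, on a surface that is already good at both. A modification can push these in opposite directions. Early measurements then mostly report how many cells stuck, and later ones how fast they divided, so the winner depends on when you look.

In your plates, a same-day reading would probably favour the coating and persuade you to adopt something that delivers fewer cells. A lone day-three reading could instead be mistaken for poisoning.

An overnight polydopamine coat can increase attachment while slowing the proliferation of cells that touch it. Expect signal above plain plastic for roughly 12 hours and below it over 24–72 hours, with activity per cell preserved. There is no established explanation, and the literature is divided, so pilot it to learn whether you have a gap and how large it is.

Seed about 3,000 cells per well, and no more than 4,000. Run CCK-8 at 6, 24, 48 and 72 hours, subtract cell-free blanks for each surface, and divide by the time-matched uncoated control. Estimate cell number from DNA to calculate activity per cell, and check division with EdU. If grip matters too, measure retention after inverted centrifugation at 900 g for 10–15 minutes. Base your decision on the 72-hour cell number.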